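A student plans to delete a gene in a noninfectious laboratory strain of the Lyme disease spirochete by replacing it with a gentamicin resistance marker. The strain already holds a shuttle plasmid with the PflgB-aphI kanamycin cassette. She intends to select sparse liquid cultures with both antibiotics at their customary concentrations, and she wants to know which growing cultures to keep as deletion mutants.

**1. Would growth show that a culture has gained the new marker?**

No. Noninfectious *B. burgdorferi* B31 carrying this cassette on a shuttle plasmid grows in liquid at the customary 40 µg/mL gentamicin. Its minimum inhibitory concentration (MIC) is about 80 µg/mL, some four times that of strains with unrelated markers. A spontaneous change could lie behind this, but the cassette is the better explanation. She should be prepared for her own strain to behave similarly.

**2. What should she measure before transforming?**

She should measure the gentamicin MIC of her actual parent, together with its unmarked ancestor and a strain carrying the gentamicin marker aacC1. Final concentrations should run from 10 to 320 µg/mL in twofold steps. Each of two replicate wells receives 100 µL of double-strength drug and 100 µL of culture. Although 20,000 cells/mL is a suitable basic culture density, the density, medium and duration should mirror her selection.

After at least four days at 34°C in 5% CO2, she inspects five or more dark-field views in each well. Any motile spirochete means growth. Several days afterward, she looks for a shift from red toward yellow, which also means growth. The MIC is the lowest concentration that prevents it.

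**3. How should the result guide her selection?**

If 40 µg/mL stops the parent, she keeps it. If not, she first tries at least 80 µg/mL, without going below the MIC. Doubling the MIC, for example to 160, could add a helpful cushion, and B31 with aacC1 still grows in liquid at 640. Kanamycin remains at 200 µg/mL. Persistent background would be a reason to try a streptomycin marker with selection at 100 µg/mL.

She should follow a no-DNA control to the end of the selection and keep only clones confirmed by PCR, including any picked at 40 µg/mL.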